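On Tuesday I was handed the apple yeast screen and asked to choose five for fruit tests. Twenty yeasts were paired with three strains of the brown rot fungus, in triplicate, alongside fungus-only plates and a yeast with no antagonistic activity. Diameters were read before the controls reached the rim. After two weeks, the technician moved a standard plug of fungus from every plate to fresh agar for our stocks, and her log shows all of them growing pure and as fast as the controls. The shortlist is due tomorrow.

My first thought is whether colony size could be hiding anything. It misleads when some candidates kill the fungus after it has spread, because those look ordinary by diameter and get dropped. Finding them takes a transfer to fresh medium and a comparison of regrowth with controls.

The stock log already answers that. Every plate was sampled, including those with weak inhibitors, and all three strains came back at the normal rate. The transfers were also late enough to give lysis time to develop. Whatever suppression occurred here was reversible, so there are no killers for a size ranking to overlook, and I have no reason to replate.

I'll rank on inhibition as usual. For each strain I'll calculate 100 × (C − T)/C, where C is the diameter alone and T is the diameter with yeast, and make sure the triplicates agree. I'll pick the five that most consistently exceed the inactive yeast across the strains. Once their identity and safety are confirmed, they can go onto apples.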